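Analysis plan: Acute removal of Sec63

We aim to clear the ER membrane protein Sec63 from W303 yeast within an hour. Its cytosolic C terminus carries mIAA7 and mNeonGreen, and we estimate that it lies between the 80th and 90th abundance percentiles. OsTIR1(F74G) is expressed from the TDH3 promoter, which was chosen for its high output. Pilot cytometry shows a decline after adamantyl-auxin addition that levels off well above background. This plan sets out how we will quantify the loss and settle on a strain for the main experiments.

Curves like these arise as the receptor links tagged protein to the ubiquitin ligase, while the cell continues to make more target. A plateau is easily read as a receptor shortage, but the moderate ADH1 promoter already supplies enough. TDH3 adds no benefit, and it can both deepen loss before treatment and leave more protein afterwards. Surplus receptor may occupy target and ligase separately instead of joining them, although this is unproven. Our main comparison will therefore test less receptor.

1. Strains. We will integrate OsTIR1(F74G) under ADH1 and under the weak RNR1 promoter, at the same locus in the same tagged parent, and retain the TDH3 strain for reference. ADH1 is the default choice.

2. Controls. Untagged cells will provide the background, B. The tagged parent without receptor will provide N.

3. Sampling. Growing cultures will receive 0.5 µM adamantyl-auxin, and fluorescence, F(t), will be recorded at 0, 15, 30, 60, 90 and 120 minutes.

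4. Outcomes. We will report basal loss, 1 − (F(0) − B)/(N − B), separately from the fraction remaining, (F(t) − B)/(F(0) − B). The second measure alone would hide protein lost before treatment.

5. Expectation. With ADH1, a protein of this abundance can fall by about 90% in 30 minutes and over 95% in 60, even in a membrane. A plateau above 10% will trigger troubleshooting.

6. Selection. We will adopt the promoter that leaves least Sec63 at 60 minutes with acceptable basal loss. Extra receptor copies and localisation signals will not be considered before this comparison is complete.

7. Fallback. If basal loss remains unacceptable, we will express the receptor through GEM-GAL, inducing briefly with 800 nM estradiol before auxin. Simultaneous addition delays depletion by about an hour, and overnight induction causes more basal loss than ADH1.

The evidence for the TDH3 penalty covers few proteins, and not every target shows it, so we will measure its size for Sec63.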